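Break one function on purpose, and you may break another that shares its parts.

Shuffling a simulated neural network's connections erases learned wiring and can wreck performance. But it can also leave busy neurons short of inhibition, probably destabilising activity, so the wiring gets too much credit.

Swapping tyrosines for phenylalanines in a bacterial kinase's tail prevents their phosphorylation. It probably also breaks a contact between subunits, so the mutant can behave like the phosphorylated protein, reversing the apparent effect on polysaccharide production.

The mechanisms differ, but both interventions do two things.

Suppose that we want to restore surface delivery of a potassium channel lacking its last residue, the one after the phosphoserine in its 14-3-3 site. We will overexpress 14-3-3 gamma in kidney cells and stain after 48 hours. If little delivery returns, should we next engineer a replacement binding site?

That proposal reads a multistep failure as one broken step, which inflates that step's defect. Binding, like the wiring, takes the blame, while phosphorylation suffers unnoticed, like the inhibition. We could discard a serviceable site, since extra partner cannot grip unphosphorylated tails.

This deletion looks dead in cells, but its phosphopeptide binds only about 3- to 23-fold more weakly, still outdoing a related, functional tail. Phosphorylation falls too. So next titrate the synthetic phosphopeptide, expecting 3 to 25 times its parent's Kd, and separately measure cellular phosphorylation on phosphate-affinity gels, with phosphatase-treated and serine-to-alanine controls.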